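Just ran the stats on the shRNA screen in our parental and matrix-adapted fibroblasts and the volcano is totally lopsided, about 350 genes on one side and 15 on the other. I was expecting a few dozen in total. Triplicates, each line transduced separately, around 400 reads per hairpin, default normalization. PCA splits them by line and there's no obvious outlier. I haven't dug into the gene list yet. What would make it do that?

Most likely the screen simply ran harder in one line. If it went through more doublings or had better knockdown, hairpins against generally essential genes drop further there, and hundreds look line-specific, all in the same direction. Separate transductions make this easy to get, and the PCA would split by line either way.

Start with the gene list and each line's doublings. If the 350 are full of ribosomal, proteasome and splicing genes, that's your likely answer. Then calculate each line's fold changes against its own starting sample, or the plasmid pool if that's all you have, and plot one line against the other. A difference in screen strength puts the essentials along a trend with a slope away from one. Fit that trend, using loess if it bends, and rank genes by their departure from it. Simply scaling by doublings can create false hits, because depletion can level off as hairpins approach zero counts or cells escape knockdown. Ribosomal genes should now mostly leave your list, though removing the trend can also hide a real global difference between the lines.

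Next I'd suspect normalization, since heavy dropout in one line can shift everything else, especially with total-count scaling. In that case the nontargeting hairpins or nonessential genes will sit off zero in the comparison. Renormalize to those, provided you have a good number, and rerun.

The third possibility is a bottleneck in the line that transduced or plated less well. Having 400 reads per hairpin doesn't tell you how many cells carried each one. Look for more zero counts and a wider spread of controls in that line, with losses unrelated to gene function. If the triplicates were split after one transduction, they share those losses and make them look significant. Day-zero samples can correct for modest unevenness, but severe loss needs a repeat with independent infections, 500 to 1,000 transduced cells per hairpin and matched doublings.

If the asymmetry survives these checks and centers on something coherent, such as adhesion or YAP signaling, it may well be real. Take the best genes into a competition assay with two or three hairpins each, measuring knockdown in both lines.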